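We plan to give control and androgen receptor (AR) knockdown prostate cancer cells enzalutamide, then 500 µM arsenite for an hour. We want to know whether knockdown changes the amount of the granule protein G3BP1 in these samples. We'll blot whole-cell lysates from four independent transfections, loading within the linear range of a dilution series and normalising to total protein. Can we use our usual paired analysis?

Heavy stress followed by a possible finding of no difference does resemble a known trap. Outputs with a ceiling can hide losses, as perhaps happens when old mice keep normal ear emissions despite missing many sensory cells. Granule counts behave that way: AR knockdown delays assembly at 30–60 minutes under enzalutamide plus 20 µM arsenite, but looks harmless above 100 µM, probably because stress overrides it.

That trap needs a readout that has stopped tracking the quantity of interest. Yours measures the protein itself within a linear range, so half as much G3BP1 gives half the signal. Keep the treatment and use your paired analysis. Calculate a knockdown-to-control ratio for each transfection, analyse the four log ratios, and report the mean change in abundance with its confidence interval.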